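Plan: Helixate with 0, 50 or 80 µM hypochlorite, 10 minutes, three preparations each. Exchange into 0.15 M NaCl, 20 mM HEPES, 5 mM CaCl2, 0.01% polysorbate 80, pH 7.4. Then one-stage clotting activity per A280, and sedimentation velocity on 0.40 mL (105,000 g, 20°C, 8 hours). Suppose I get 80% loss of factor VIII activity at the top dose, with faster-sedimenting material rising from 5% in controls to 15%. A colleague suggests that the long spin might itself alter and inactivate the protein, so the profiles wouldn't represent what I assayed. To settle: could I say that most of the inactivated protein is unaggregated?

Sedimentation velocity was developed on purified proteins that remain stable, dominate the absorbance and stay in solution long enough to be scanned. Albumin-free Helixate FS should largely meet these conditions, although the original albumin-stabilized product would not.

Factor VIII is a metal-linked heterodimer, so damage during the spin is conceivable. However, calcium supports chain association, polysorbate limits adsorption, and eight hours at 20°C and pressures of roughly 100 bar is mild. Activity is measured independently of the spin, and any aggregation during it would make the conclusion conservative. To mislead, the run would have to dissociate aggregates holding over a quarter of the protein, which is unlikely.

Very large aggregates could also be removed during exchange or pellet before scanning. Exchange losses affect neither measurement of the recovered protein, while pelleting on the necessary scale would conspicuously lower the initial plateau relative to the loading absorbance.

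Yes, most of the inactivated protein in the recovered sample can be called unaggregated, given normal absorbance recovery. Even if all the faster material is inactive, it explains only about 15 of the 80 percentage points lost, leaving roughly four-fifths in unaggregated protein. That could mean either fully inactive molecules or widespread partial impairment.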